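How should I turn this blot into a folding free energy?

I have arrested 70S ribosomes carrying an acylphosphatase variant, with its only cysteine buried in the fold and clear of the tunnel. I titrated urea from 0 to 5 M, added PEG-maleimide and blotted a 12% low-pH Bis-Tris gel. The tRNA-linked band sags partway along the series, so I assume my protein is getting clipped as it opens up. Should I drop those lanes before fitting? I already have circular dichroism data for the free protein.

Keep those lanes for now. Intact peptidyl-tRNA can travel faster after sitting in intermediate urea concentrations, and SDS sample buffer does not necessarily reset it. The sag alone demonstrates neither clipping nor unfolding.

Your most useful next experiment is to repeat the titration without PEG-maleimide. After incubation, split every sample, digest one half with RNase A and run the halves alongside each other. The untreated halves locate peptidyl-tRNA at each concentration. If the digested halves line up at the free-chain position, the sag depends on the tRNA. If they do not, look into incomplete digestion, real proteolysis or a distorted gel.

The effect is known from just one protein system, and neither altered RNA structure nor ribosome disassembly has been established as its cause. Let your control tell you how large it is, where it occurs and whether it reverses at high urea.

For the measurement itself, equilibrate for at least two hours at 10 °C, label with 2 mM PEG-maleimide for ten minutes and quench with excess DTT. Move your boxes to follow the bands, since a fixed height would lose signal. Provided the species stay resolved and the blot is in its linear range, you can calculate f = labelled/(labelled + unlabelled) normally.

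Fit f = a + bK/(1 + K), where K = exp[m([urea] − C)/RT]. Here a is the folded baseline, b the amplitude, C the midpoint, R the gas constant and T the absolute temperature. Leave out points above roughly 3 M unless you have verified ribosome integrity, because peptidyl-tRNA can survive dissociation. With so short a range, fix the denaturant dependence m at your free protein's value and state that assumption. Your unfolding free energy is mC.

Finally, check that labelling the free protein reproduces your circular dichroism result, and that a complex with a very long linker approaches the same stability.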